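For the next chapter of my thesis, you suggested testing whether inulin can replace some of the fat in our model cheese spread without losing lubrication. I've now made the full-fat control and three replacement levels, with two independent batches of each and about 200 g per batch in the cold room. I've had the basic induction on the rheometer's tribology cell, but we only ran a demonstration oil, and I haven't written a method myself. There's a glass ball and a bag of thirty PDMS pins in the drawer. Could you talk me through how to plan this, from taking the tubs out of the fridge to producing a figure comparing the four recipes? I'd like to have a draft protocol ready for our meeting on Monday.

I'd run three fresh loadings per batch, giving 24 measurements over about four days. Assuming your holder takes three pins, you have ten sets: one per batch, one for piloting and one spare.

1. Pilot the control and highest inulin level, then fix the method. Start at 1 N and 37 °C to approximate the mouth, or 25 °C if oil separation spoils repeatability.
2. Randomise batch order, testing one batch of each recipe before the second batches. Match storage age where possible, since inulin gels can firm up.
3. Check the demonstration oil daily on the pilot pins.
4. Take about 5 g from below the surface, leave it covered at room temperature for 20 minutes, and refrigerate the tub.
5. Load a consistent amount that covers the pins, usually 1 to 2 g. Lower the ball slowly and equilibrate for five minutes.
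6. Without running in, record three ascending logarithmic ramps from 0.1 to 300 mm/s, about five minutes each. Compare recipes on the first, since sliding may merge droplets into a fat film that lowers later friction and masks recipe differences. If oil on fresh pins drifts similarly, condition and clean the pins before loading.
7. Between loadings, clean with mild detergent, water and a quick ethanol wipe, then dry. Replace scarred pins.
8. Plot first-ramp friction coefficient against log speed, with one colour per recipe, thick mean lines and thin batch lines. Show ramps two and three separately, using the fall in peak friction to gauge shear stability.

Your replication is two batches per recipe, so small differences will be tentative. For Monday, propose what increase at 10 and 100 mm/s would count as losing lubrication.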